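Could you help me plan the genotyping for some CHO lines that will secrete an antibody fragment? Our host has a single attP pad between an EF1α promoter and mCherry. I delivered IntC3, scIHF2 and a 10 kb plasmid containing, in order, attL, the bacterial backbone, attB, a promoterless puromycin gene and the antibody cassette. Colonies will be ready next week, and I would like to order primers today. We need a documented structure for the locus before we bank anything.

Before ordering anything, draw your expected locus with the plasmid opened at attL. Although attB is the textbook partner for attP, IntC3 tends to use attL when offered both, and it brings the backbone along. Primers designed only for attB entry could make every targeted clone look negative. Your working map is:

hamster DNA – EF1α – attP – backbone – intact attB – puromycin gene – antibody cassette – attL – mCherry – hamster DNA.

Then proceed as follows.

1. Reconsider puromycin. On this map the backbone stands between EF1α and the resistance gene, so consider a donor whose marker has its own promoter. Treat resistant, mCherry-negative colonies only as candidates.

2. Order four primer pairs. Pair A spans EF1α to the backbone's attL end, and B spans the antibody cassette's far end to mCherry. Pair C spans EF1α to the puromycin gene, and D spans the backbone's attB end to mCherry.

3. Sketch the other outcomes and run every pair on every colony. A with B indicates the working map. C with D indicates the full plasmid entering at attB. C with B indicates a circle that lost its backbone before entering.

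4. Derive single-cell clones and sequence both ends of the insert. You should find attP and attL, without attR, if the working map is right.

5. Verify the interior with overlapping PCRs, and assess copy number by Southern blot, choosing a fragment that runs into hamster DNA.

6. Decide whether you can bank a line containing bacterial sequence. If you cannot, build in a Cre or Flp removal step and confirm the deletion. Dropping attL will direct entry through attB, but will not remove the backbone.

This expectation comes from a small amount of work in human cells, so let your own independent clones establish whether CHO behaves likewise.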